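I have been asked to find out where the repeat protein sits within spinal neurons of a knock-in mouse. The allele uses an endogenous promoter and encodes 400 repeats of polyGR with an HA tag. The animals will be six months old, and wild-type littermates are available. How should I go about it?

Staining is the obvious route, though any antibodies I combined would all rely on the same fixed material. If that material concealed their target, they would agree on a false absence. Long polyPR in this kind of knock-in can elude both tag and repeat antibodies, for uncertain reasons, and has to be demonstrated through transcripts and denatured lysate.

That trap needs a protein that offers too little accessible epitope in sections. Mine is polyGR, which stains clearly through its HA tag at this length and age.

I will therefore fix and section the cords, stain with anti-HA and a neuronal marker, and image littermates at identical settings. I will score signal above their background, expecting it in the neuronal cytoplasm.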